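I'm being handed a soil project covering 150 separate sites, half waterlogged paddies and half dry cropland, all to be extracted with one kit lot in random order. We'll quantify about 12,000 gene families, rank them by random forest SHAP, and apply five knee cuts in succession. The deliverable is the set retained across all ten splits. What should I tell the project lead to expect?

People will ask about extraction bias, but one lot and a random order keep batches from tracking land use.

I'm more interested in the fact that we deliver only the overlap of several selections. With interchangeable predictors, each selection can work well and still disagree with the next, so the overlap may be small however strong the signal.

Flooding should shift whole suites of anaerobic functions together. I therefore expect high AUC, but possibly very few unanimous families. The lead might take that to mean the soils differ in just a few functions.

I can't forecast a count, because it may depend heavily on the metric. In human microbiomes, SHAP can yield no unanimous features where averaged Gini yields a usable list and classifies about as well. That isn't a uniform finding among labs, and soil may behave differently.

To find out, I'll put both through identical splits and compare selection frequencies, averaging normalized Gini across 20 forests with separate seeds and validation subsets. Classes this distinct also let repeated cuts remove informative families without denting AUC, so I'll show the lead the early lists alongside the best-scoring round.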